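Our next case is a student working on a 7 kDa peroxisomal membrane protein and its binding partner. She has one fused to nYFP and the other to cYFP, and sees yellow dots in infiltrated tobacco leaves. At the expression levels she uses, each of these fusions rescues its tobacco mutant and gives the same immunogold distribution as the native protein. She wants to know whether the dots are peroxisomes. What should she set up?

She should use the pair she has, add a red peroxisome marker, and do an ordinary colocalization. Have her keep her established expression conditions, include a nonbinding partner and single-color controls, and measure overlap in about ten regions in each of three experiments. A short movie will tell her whether yellow and red move together.

Now, some of you wanted to exchange the fragments and clone both ends. When would that earn its keep? It would when a tiny membrane protein carries a tag whose effect nobody has checked. The tag can conceal an address signal, and you get a lovely image with an entire organelle missing.

But look at what she already knows. These very fusions, at this dose, do their jobs and sit where the native proteins sit. The immunogold comparison has answered the question that all your extra cloning would ask. If her controls are clean and the dots follow the marker, she can write that the complex is at peroxisomes.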